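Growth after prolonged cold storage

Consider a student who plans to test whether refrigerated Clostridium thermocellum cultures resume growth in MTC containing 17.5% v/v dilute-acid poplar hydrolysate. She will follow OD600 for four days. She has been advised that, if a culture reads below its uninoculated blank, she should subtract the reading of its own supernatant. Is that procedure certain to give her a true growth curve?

No. It follows from standard photometry but is untested in this system, and it counts any precipitate that pellets as cells. It is nevertheless the first thing to try.

The ordinary reading is unsafe because C. thermocellum can lighten this medium enough to fall below the blank. That knowledge comes from negative readings and observed fading, with no direct measurement of color. Since OD combines dissolved absorbance with cell scattering, a flat trace can represent either masked growth or real inhibition.

The student should keep the ordinary blank for obvious growth. For a flat trace, she should compare culture and blank supernatants at 600 nm against water. A lighter culture supernatant, or a negative trace, calls for the correction:

Corrected OD = whole-sample OD − supernatant OD.

At time zero and each later point, she reads the whole sample against water, spins it clear and promptly reads the supernatant at the same path length, excluding air throughout. Uninoculated medium receives identical treatment. She should score a doubtful culture as recovered when its corrected OD rises and cell counts confirm the increase.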